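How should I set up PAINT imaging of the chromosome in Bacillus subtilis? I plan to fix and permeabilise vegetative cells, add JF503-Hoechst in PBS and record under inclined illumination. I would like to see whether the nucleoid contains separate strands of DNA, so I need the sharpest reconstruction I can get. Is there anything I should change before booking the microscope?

PBS is the customary choice because PAINT needs no switching buffer, but it can cost photons and precision. In fixed, permeabilised E. coli, your probe is brighter in Tris with cysteamine (MEA), and localisation uncertainty falls by about a third while binding events last about as long. Since you have a different organism, check that the benefit carries over.

Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, and adjust to pH 8.0 after the MEA is in. Leave nothing out, because the gain could come from the pH, salt, Tris or thiol. You need no oxygen scavenger.

Titrate the probe upwards from 400 pM, keeping spots separate. Then image the same fixed cells in this buffer and in PBS, with identical probe concentration, laser power and exposure. Wash at least three times between buffers, and vary which comes first. Compare photons per frame, event durations and nearest-neighbour precision, calculating precision before you merge consecutive localisations.

Collect your strand images in Tris/MEA if that comparison confirms brighter, better-localised events.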